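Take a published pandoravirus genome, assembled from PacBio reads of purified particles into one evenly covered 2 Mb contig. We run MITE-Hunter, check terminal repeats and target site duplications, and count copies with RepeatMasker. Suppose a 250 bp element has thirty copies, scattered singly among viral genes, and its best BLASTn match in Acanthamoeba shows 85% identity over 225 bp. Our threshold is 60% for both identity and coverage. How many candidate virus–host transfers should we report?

I'll start with the DNA in the particle preparation, where some amoeba DNA could survive purification and be sequenced. Could assembly then have stitched host transposons into the virus? Host reads would normally form separate, thinly covered contigs or be discarded. PacBio reads span a 250 bp element with kilobases of flank, so an artefact would need thirty false joins, each bringing in the element without neighbouring host sequence or a coverage break. That is very unlikely. I'd also expect contaminating sequence to match its host source far more closely than 85%.

Next, MITE-Hunter groups the copies into a family, and RepeatMasker counts its insertions. Degraded copies might be missed, but that changes only the copy number. The host match covers 225 of 250 bases, or 90%, at 85% identity, comfortably passing both thresholds.

The last step is turning copies into events. One arrival followed by transposition within the viral genome can produce all thirty, so I have no grounds for counting them separately.

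I'd report one candidate virus–host transfer, represented by a family of thirty copies, provided the terminal repeats and target site duplications check out. The match alone doesn't establish its direction or exclude a shared third source.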